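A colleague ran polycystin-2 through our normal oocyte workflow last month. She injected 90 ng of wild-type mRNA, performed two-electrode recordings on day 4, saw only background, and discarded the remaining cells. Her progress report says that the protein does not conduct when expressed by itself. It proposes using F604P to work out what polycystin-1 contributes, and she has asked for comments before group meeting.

Her dose was suitable, but she stopped three days early. Blank traces are expected between days 3 and 5, while the same injection can produce current by day 7. She should repeat it with a week of culture and no added calcium during recording. Since support for this timing is limited, she should include same-age water controls and confirm suppression by D643K co-injected 1:1.

I would drop the F604P proposal. Besides gating differently, it can respond oppositely to polycystin-1, whose kappa-leader version raises wild-type current but lowers the mutant's inward current.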